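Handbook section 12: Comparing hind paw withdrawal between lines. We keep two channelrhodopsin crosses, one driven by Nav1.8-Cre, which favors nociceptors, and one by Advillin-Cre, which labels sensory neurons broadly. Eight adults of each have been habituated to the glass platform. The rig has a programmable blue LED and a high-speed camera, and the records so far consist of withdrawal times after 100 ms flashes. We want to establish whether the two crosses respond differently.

Test every mouse with slow ramps as well as flashes. Abrupt light synchronizes afferents, so lines can look alike under flashes yet differ sharply under gradual light.

1. Clamp the LED and fix the spot size, because handheld light wavers.
2. Find each 50% threshold with five flashes at each of five intensities, then give three at several higher levels. This provides the pulse comparison.
3. Program I(t) = Imax × t/15 s, ending at withdrawal. Pilot one shared Imax so the faster cross responds in 1–2 s, leaving room for late responses.
4. Give at least seven ramps per mouse, since variability requires repeats. Counterbalance with flashes and wait at least two minutes between trials to limit carryover.
5. Compare each mouse's median latency and SD/mean between crosses, because consistency can differ as well as speed. Retain nonresponses as censored to preserve the slow tail.
6. Check illumination on video and run opsin-negative controls, to exclude missed paws and heating.

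Evidence for ramps is limited, so plot both waveforms' cumulative latency distributions to see whether these crosses separate.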